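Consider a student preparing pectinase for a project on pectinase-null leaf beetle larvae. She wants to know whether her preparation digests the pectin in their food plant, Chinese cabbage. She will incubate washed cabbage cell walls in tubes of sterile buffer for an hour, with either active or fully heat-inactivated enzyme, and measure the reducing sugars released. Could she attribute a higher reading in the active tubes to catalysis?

The signal in this assay rises as pectinase cuts pectin and exposes new reducing ends. The inactivated preparation supplies the background from the same substrate, buffer and protein.

Inactive protein needs more thought when it is fed to pectinase-null larvae, because it partly rescues their survival and so does not behave like vehicle. Here, however, the reaction takes place in a tube where nothing eats the protein. Inactivated enzyme is an ordinary negative control. The student should run replicate tubes, subtract the control reading, and credit the excess to catalysis.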